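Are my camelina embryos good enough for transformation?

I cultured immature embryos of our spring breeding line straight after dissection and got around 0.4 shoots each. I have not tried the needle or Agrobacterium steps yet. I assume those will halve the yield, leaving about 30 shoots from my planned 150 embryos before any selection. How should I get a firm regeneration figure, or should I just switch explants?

Best answer: Halving that figure could get even the direction wrong and make you abandon a useful explant. Inoculation alone does little to these embryos, but after pricking it can more than double the pricked-only yield, reaching around five times the untreated yield. Measure the two together, without selection.

1. Excise mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination. Pre-culture for three days.
2. Allocate at least three dishes of 20 to each of five groups: untreated, inoculated only, pricked only, pricked and inoculated, and pricked and mock-inoculated. If material is scarce, put pricking with real inoculation first.
3. For the pricked groups, pierce the hypocotyl three to five times with a 0.3 mm needle just before inoculation.
4. Inoculate by immersion in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone, omitting the bacteria for the mock. Apply a 450 mbar vacuum for three minutes, release slowly, wait twelve minutes, and blot.
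5. Co-cultivate in darkness at 21°C for 48 hours.
6. Allow four weeks for shoot initiation, two for elongation, and four for rooting. Every group gets 150 mg/L Timentin and no hygromycin.
7. Calculate adventitious shoots per starting embryo, with dishes as replicates. Check whether the gain from inoculation is larger in pricked than in unpricked embryos.

Multiply your 150 embryos by the combined treatment's yield. Meanwhile, budget for three shoots each, or 450, and recount during elongation before pouring rooting medium.

Support for the stimulation is still thin, and your line or strain could behave differently. Media and handling might also be the cause, which the mock will help you judge.

Keep transgenic yield separate, and do not apply the boost under selection. With hygromycin at 50 mg/L for two weeks, 25 mg/L for two, then none, expect roughly one PCR-positive plant per seven embryos. Most regenerants will be negative, so screen them all.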